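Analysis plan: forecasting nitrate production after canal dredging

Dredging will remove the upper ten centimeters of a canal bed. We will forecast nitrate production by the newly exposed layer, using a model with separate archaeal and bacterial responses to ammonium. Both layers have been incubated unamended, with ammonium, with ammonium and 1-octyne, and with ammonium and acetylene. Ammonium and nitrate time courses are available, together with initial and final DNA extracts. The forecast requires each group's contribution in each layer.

We will verify inhibition before assigning contributions, because bacteria that stay active under octyne would enter the forecast as archaea. We will quantify both groups' amoA in all extracts. Bacterial growth accompanying nitrate production under octyne will indicate incomplete inhibition.

In that event, we will fit a two-group Monod growth model jointly to all treatments, separately for each layer. Bacterial activity will be multiplied by a factor fixed at one without inhibitor, fixed at zero under acetylene, and estimated under octyne. Each group's integrated uninhibited rate, with its uncertainty, will supply its contribution to the forecast.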